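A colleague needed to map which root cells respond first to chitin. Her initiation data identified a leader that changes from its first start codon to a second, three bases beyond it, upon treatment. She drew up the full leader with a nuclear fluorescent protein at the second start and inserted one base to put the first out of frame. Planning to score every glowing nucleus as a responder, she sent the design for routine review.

Untreated nuclei could glow and be scored as early responders, because shifting the frame does not catch ribosomes that scan past the first start. She should also make that start's context strong (adenine-rich, with a purine at −3) and add 15 spacer nucleotides, bringing the gap to 19. Both belong in the construct, as either alone may leave fluorescence. A stronger first start need not prevent induction. Experience is limited to one leader, so she should verify dark mock-treated roots and a clear chitin response before mapping.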